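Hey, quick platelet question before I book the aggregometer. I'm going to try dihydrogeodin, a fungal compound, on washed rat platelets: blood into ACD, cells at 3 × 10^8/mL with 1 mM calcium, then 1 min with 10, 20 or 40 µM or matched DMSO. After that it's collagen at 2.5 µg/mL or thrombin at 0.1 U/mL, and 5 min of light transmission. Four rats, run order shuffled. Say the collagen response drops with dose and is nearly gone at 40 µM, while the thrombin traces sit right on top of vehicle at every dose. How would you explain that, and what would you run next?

Light transmission rises when platelets activate integrin αIIbβ3 and clump, and your two agonists get there by different routes. Collagen signals through GPVI, Src-family kinases, Syk and PLCγ2, and at 2.5 µg/mL it leans heavily on released ADP and thromboxane. Thrombin uses G-protein-coupled PARs and needs less of that feedback. Both then depend on calcium, working integrins and an intact cell.

With a response nearly gone at 40 µM, I'd ask whether the platelets were simply damaged, but your thrombin traces answer that. Cells injured badly enough to lose collagen aggregation wouldn't aggregate at the normal rate and extent to thrombin after identical exposure. So I'd read this as selective inhibition of collagen signalling or the feedback it relies on, with the shared aggregation machinery intact.

Next, I'd run collagen-related peptide or convulxin to stimulate GPVI directly. If those responses are spared, look at collagen binding or α2β1. Alongside that, try arachidonic acid and ADP with added fibrinogen, and measure thromboxane B2 and ATP release, since an aspirin-like compound could give exactly your pattern. Then blot for phosphorylated Syk, LAT and PLCγ2 shortly after stimulation, with indomethacin and apyrase in all samples to remove feedback. Reduced phosphorylation would place the block early in the GPVI pathway, while normal phosphorylation with lost arachidonate responses and thromboxane production would point to cyclooxygenase or thromboxane synthase. Go ahead and book it.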